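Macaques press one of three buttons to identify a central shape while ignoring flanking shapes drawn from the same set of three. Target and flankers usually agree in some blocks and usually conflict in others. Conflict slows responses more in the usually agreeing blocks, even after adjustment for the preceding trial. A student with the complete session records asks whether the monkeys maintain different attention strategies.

**What has the adjustment missed?** A flanker can retrieve the response from its own last appearance, several trials back. This favours congruent trials in mostly congruent blocks.

**What should the student do?** Before exclusions, find that appearance within monkey and block. Code whether its response matches the currently required one (±0.5), and add this to the congruency-by-block model.

**What if the interaction disappears?** Retrieval then suffices, without sustained strategies or cumulative learning. Human findings are mixed and may not transfer, so check by comparing both models on identical trials.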